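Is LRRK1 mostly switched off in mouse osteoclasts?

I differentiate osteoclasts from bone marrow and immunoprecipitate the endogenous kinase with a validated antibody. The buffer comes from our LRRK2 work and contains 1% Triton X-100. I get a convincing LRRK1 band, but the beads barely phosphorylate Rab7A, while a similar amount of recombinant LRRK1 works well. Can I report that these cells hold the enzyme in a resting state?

Borrowing the LRRK2 buffer and judging the preparation by its band is the usual approach, but it can underestimate LRRK1 activity. Triton gives normal amounts of LRRK1 that works poorly, so your "resting state" may have arisen during extraction. With 0.3% CHAPS or the more expensive 1% digitonin, yield is similar and activity is closer to the recombinant level. Support for this is slim and comes from overexpressed protein, so test it in osteoclasts.

Set up matched cultures for your current buffer and a CHAPS buffer. The latter contains 0.3% (w/v) CHAPS in 50 mM HEPES pH 7.4, 150 mM NaCl, 270 mM sucrose, 50 mM NaF, 10 mM β-glycerophosphate and 5 mM sodium pyrophosphate. At the last moment, supplement it with 1 mM sodium orthovanadate, 1 µg/mL microcystin-LR and EDTA-free protease inhibitors.

Extract for 15 minutes on ice, then clear at 15,000 × g for 10 minutes at 4 °C. Immunoprecipitate from equal protein amounts in the cold. Give the beads two HEPES washes containing 500 mM NaCl, one containing 150 mM NaCl and a final rinse in kinase buffer. None of these should contain Triton.

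Run the reactions at 30 °C for 30 minutes with 1 µM Rab7A, 1 mM ATP and 10 mM magnesium acetate, alongside your recombinant standard and a kinase-inactive control. Blot for Rab7A phospho-Ser72, divide by total Rab7A, and divide again by the LRRK1 signal.

If CHAPS moves that value toward the standard, your buffer was hiding activity. If it stays low, low basal activity becomes more credible.

Keep your Triton buffer for direct blots of the osteoclasts' own phospho-Rab7A. Both milder detergents release roughly half as much total and phosphorylated Rab7A, so a weaker lysate band in CHAPS would not mean weaker signalling.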